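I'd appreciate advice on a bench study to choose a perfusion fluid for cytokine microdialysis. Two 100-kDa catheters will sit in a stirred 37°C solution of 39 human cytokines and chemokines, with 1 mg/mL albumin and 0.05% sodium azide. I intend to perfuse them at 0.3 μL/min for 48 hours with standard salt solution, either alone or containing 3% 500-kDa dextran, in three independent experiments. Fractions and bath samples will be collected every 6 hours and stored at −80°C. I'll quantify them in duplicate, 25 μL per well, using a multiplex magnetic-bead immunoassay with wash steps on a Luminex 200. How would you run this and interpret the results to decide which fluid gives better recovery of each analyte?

The comparison depends on both fluid recovery and analyte recovery. A 100-kDa membrane can lose salt solution by ultrafiltration, whereas retained 500-kDa dextran supplies an opposing osmotic pull. Each six-hour fraction should contain 108 μL, and duplicates need 50 μL, so losses would have to approach half before the assay ran short. Weighing the vials will show whether this happens.

Dextran could also alter the immunoassay, since it is present in only one arm and can affect viscosity and antibody binding. However, it is diluted by the bead suspension, shaking during capture limits the effect of viscosity, and washing removes it before detection. Any remaining bias is likely to be modest. It could reorder fluids differing by roughly 10–20%, but is unlikely to create a twofold advantage. Spiking identical cytokine amounts into both fluids on the assay plate would measure it cheaply.

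Some cytokines will decay or adsorb during 48 hours at 37°C. Both catheters share the bath, however, and the serial bath samples account for that decline unless an analyte falls below quantification.

The design should therefore answer the question. Run one fluid per catheter, swap pump positions between experiments, keep outlet heights equal, and discard the initial dead volume. Assay paired samples on the same plate after one thaw. Calculate relative recovery as the dialysate concentration divided by the mean of the bath concentrations bracketing that interval, and report recovered volume and mass alongside it. For each analyte, summarise the dextran-to-salt ratio within each experiment, giving three independent comparisons. Prefer the fluid with consistently higher recovery and adequate volume, treating small differences as ties and unquantifiable analytes as unresolved. Dextran will probably give better volumes and equal or better recovery for many analytes.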